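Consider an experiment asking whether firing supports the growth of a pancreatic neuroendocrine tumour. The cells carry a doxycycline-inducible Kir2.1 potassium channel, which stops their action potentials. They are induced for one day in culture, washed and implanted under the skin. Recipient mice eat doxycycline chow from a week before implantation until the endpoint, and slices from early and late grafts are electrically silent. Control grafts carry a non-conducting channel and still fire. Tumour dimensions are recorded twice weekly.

The natural first analysis is to compare growth between the silenced and control grafts, and it is appropriate for this design.

Treating excitable cells before implantation causes difficulty when the inhibition ends at the wash. Cells that have adapted to silence can then become overactive in the host, so a group labelled as inhibited may really have been stimulated. Here the diet keeps the channel expressed from the moment of implantation, and the slices confirm that silence persists. The cells are never released, and the analysis proceeds in the usual way.

First, confirm that both groups received equal numbers of viable cells, the same induction and the same chow. This prevents differences in handling, or an effect of doxycycline itself, from being credited to the channel. Animals should have been allocated at random and measured by someone unaware of their group.

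Second, convert each pair of caliper readings to a volume using V = length × width² / 2, where width is the shorter dimension. Plot every animal separately. Report grafts that never establish as well, since omitting them can conceal part of the effect.

Third, fit log volume against time over the period of roughly exponential growth. Use a mixed model with group, time and their interaction, allowing each mouse its own intercept and slope. The interaction estimates the difference in growth rate. Report it with a confidence interval, treating the mouse as the experimental unit.

Finally, check that the non-conducting construct grows like the parental line, and interpret the comparison directly. Slower growth with functional Kir2.1 supports a role for electrical activity in promoting the tumour, although the channel lowers resting voltage as well as stopping spikes. Similar growth with a narrow interval argues against a large requirement. Because inhibition began before implantation, final tumour size reflects both establishment and later expansion.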